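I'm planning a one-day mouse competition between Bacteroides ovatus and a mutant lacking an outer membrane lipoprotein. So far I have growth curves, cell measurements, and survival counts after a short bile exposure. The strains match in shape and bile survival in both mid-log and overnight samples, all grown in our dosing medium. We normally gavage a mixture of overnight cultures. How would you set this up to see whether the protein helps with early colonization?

Your usual protocol is a reasonable choice. Overnight doses become misleading when an envelope mutant is malformed or fragile during growth and then recovers on entering stationary phase, so that it reaches the gut in unusually good condition. Your measurements cover both states in the relevant medium, and the mutant resembles its parent in each. There is no such recovery here to justify a second set of mice.

Grow the two strains until their curves show that both have plateaued, and combine equal viable numbers. Plate the mixture on media that distinguish them, then dose the animals promptly, keeping oxygen exposure brief. Put some of the same mixture into fresh broth to measure any general growth cost.

After a day, plate the cecal contents. Each animal's competitive index is its mutant-to-wild-type ratio divided by the ratio in the dose. Test the log indices against zero and give the geometric mean with its interval, noting the stationary-phase inoculum. A value close to one would indicate little contribution at that time under these conditions.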